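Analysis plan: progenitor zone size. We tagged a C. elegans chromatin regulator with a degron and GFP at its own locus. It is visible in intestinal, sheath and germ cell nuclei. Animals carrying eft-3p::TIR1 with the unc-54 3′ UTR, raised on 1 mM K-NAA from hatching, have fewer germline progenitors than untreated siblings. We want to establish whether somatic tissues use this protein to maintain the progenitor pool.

Progenitor counts alone cannot locate the action, because this nominally somatic driver can strongly deplete germline protein too. Reports are mixed, so we will check our target. For every driver, we will measure germ cell GFP under our treatment and calculate the fraction remaining: (test − background)/(reference − background). Untagged driver animals supply background, and tagged animals without TIR1 supply the reference. We will compare germline depletion (sun-1p) with intestinal (ges-1p) and sheath (lim-7p) depletion. We will claim somatic action only if somatic depletion reduces progenitors while germline protein is preserved.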